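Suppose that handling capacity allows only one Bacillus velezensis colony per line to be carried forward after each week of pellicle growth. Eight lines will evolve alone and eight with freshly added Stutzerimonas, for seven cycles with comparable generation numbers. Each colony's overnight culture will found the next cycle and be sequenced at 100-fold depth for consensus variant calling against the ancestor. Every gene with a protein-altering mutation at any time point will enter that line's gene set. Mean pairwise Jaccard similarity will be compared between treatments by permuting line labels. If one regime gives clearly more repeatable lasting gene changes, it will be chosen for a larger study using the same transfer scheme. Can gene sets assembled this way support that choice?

My first worry is that counting mutations from any time point mixes lasting changes with transient ones. In a population transferred in bulk, variants rise and vanish, and a competitor could alter that turnover enough to distort the comparison.

Here, though, the single colony does more than save handling. It resets each line to one genotype, and the culture I sequence is the one that founds the next cycle. A consensus mutation in it should be in essentially every descendant. Losing it would take reversion, deletion, or a variant that reached a majority overnight without fixing, all of which should be rare. The accumulated set should therefore almost equal the final clone's set, and 100-fold depth is ample for calling it.

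The bottleneck also fixes passengers and discards good mutations by chance. That will probably lower similarity, but the larger study uses the same transfers, so this is part of the repeatability I want to measure. Plating and overnight growth impose their own selection, which likewise belongs to both regimes and to the future study.

Could Stutzerimonas contribute anything besides its ecological effect? Fresh addition prevents it from coevolving across cycles, and colony isolation should keep it out of the sequencing, where such distant reads would map poorly anyway. It might change how many mutations accumulate despite comparable generations, and that affects Jaccard similarity. But chance overlap among a few hits in roughly 4,000 genes is tiny, and dilution by private mutations is a real loss of repeatability.

The 28 pairs per treatment aren't independent, but permuting whole lines respects that. Eight lines may miss a subtle difference, whereas the choice only requires acting on a clear one.

So yes, these gene sets can support the choice, and I would go ahead as planned.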